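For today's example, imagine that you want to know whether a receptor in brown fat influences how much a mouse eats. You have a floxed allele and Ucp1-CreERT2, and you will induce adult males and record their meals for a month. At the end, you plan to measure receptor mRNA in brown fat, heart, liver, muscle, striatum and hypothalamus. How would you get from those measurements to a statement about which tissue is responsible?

Notice that you chose six tissues, and your conclusion is about a whole mouse. Animals carrying this driver and the Ai9 reporter can show recombination in a small fraction of choroid plexus cells. All five comparison tissues could look normal while that site goes unexamined. Cre is probably active in those cells, although the signal might be background, or trace activity that trips only a sensitive reporter. Deletion of a floxed target there has not been established.

So your main job is to look more widely. First, cross your exact driver to Ai9, including Cre-negative and uninduced controls. Second, match the age, housing and induction of the feeding experiment. One workable schedule is intraperitoneal tamoxifen at 50 mg/kg daily for 5 days. Third, survey organs broadly under a fluorescence stereomicroscope, choroid plexus included, and section the positive sites. If you use cold, recheck white fat, because browning turns on Ucp1. Fourth, name every extra site when you describe the driver.

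Next, turn to your receptor. Take choroid plexus from several treated Cre-positive and Cre-negative littermates, dissecting it before brown fat to avoid carryover. Run genomic PCR for the recombined allele. Dilute recombined DNA into unrecombined DNA to confirm that you can detect less than the reporter-positive fraction. A Cre-dependent product shows deletion. With no product, you report no detectable deletion and mention the fluorescence, but you cannot tell background from Cre activity that spared your allele.

Is this sure to work? No. The survey is a reasonable way to find candidates, but it costs a cross and hasn't been shown to beat qPCR. The observation comes from one driver line with one reporter, and its consistency between animals, tamoxifen dependence and physiological effects are unsettled. That is why you check your own mice. If you find deletion that could explain altered feeding, try an independent driver or local deletion before giving brown fat the credit.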